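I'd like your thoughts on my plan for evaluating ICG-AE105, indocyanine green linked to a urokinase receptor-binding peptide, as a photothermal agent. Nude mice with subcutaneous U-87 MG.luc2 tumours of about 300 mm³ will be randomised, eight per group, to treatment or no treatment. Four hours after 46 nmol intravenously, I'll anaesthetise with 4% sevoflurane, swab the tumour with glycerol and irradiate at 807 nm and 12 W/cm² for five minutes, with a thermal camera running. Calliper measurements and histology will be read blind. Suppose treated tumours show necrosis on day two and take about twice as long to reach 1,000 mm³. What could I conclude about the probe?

The comparison is between probe plus laser and nothing, so any benefit can be assigned to the probe only if the irradiation is fairly harmless alone. Tissue absorbs weakly at 807 nm, but blood and other constituents still absorb enough to matter at high power.

Here, 12 W/cm² for five minutes delivers 3,600 J/cm². Photothermal experiments in mice commonly use roughly 0.3 to 2 W/cm², and the upper end can already warm undyed tissue by several degrees. As a rough estimate, even 3 to 5 °C per W/cm² would extrapolate to a rise of 35 to 60 °C. Spot size, perfusion and evaporation will alter that figure, but a few minutes at about 50 °C is enough to cause necrosis, requiring a rise of only around 15 to 20 °C. The laser alone is therefore likely to burn the tumour and overlying skin. Glycerol reduces surface scattering and offers no meaningful protection.

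The thermal camera would document heating without identifying the absorber, and blinded histology would confirm damage without identifying its cause. A second limitation is that even dye-dependent heating would not establish receptor targeting, since indocyanine green binds albumin and can accumulate passively in tumours.

The supposed result would show that the whole procedure damages tumours and delays growth, but it would establish nothing about the probe's contribution. Similar necrosis and delay could well occur without it. The next step is a small power titration in vehicle-injected mice, starting around 0.5 to 2 W/cm², to find an exposure that keeps the surface below roughly 42 to 43 °C. The main study should then compare probe plus laser with vehicle plus laser under identical anaesthesia and glycerol, alongside probe-only and untreated groups. A non-binding conjugate or receptor-blocking group would be needed to claim targeting.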